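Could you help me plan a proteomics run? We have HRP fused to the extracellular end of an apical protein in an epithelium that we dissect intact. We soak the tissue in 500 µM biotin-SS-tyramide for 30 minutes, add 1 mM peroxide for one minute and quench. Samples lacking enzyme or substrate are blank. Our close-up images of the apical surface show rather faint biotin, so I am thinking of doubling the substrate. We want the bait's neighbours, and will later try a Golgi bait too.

Hold off on adding substrate. Faint signal at the bait can accompany too much labelling, with most of the biotin landing on basement membrane micrometres away. Radicals probably saturate local targets and then diffuse to the matrix. That also requires enzyme and substrate, so your blanks cannot rule it out.

1. Co-stain bait and biotin, image the entire tissue depth and measure the distance between their peaks. Your apical bait suits this check, whereas a basal one would look right regardless.
2. Reduce radical production, which is the step that matters most. Try 500, 50, 40, 20 and 10 µM substrate, holding the 30-minute soak and one-minute reaction with 1 mM peroxide constant. Run the whole series, because a tenfold dilution may be too little. Alternatively, try quenching at 15 seconds.
3. For each cell, calculate R = (apical intensity − background) / (matrix intensity − background).
4. Choose a condition with high R, coincident peaks and reproducibly detectable signal. R may improve tenfold or more.
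5. If you see distant signal, treat labelled, fixed samples with 0.05% collagenase for 30 minutes. Label on the matrix should vanish. Turn up the laser to look for weak apical labelling.
6. Titrate again if the dissection changes, since bulkier preparations may need more substrate. Do so for the Golgi bait too, going down to about 5 µM biotin-phenol and watching for stray label at the plasma membrane.
7. Image tissue prepared exactly as it will be for proteomics before committing the samples.

Treat these concentrations as starting points, because they rest on limited HRP imaging in one tissue. Better specificity has not been confirmed by mass spectrometry, so check the location of your leading hits independently.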